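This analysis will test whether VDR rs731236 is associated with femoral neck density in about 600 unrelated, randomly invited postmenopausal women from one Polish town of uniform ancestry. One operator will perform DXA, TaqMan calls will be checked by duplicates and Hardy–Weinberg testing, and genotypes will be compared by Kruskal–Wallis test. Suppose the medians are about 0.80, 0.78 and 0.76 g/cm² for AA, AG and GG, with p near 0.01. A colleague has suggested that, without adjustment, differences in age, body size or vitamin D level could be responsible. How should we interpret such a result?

I start with the allele's own history. Each woman received it at conception and carried it unchanged through bone growth, menopause and the day of her scan. Her diet, sunlight exposure and age cannot rewrite it. In a randomly invited sample of uniform ancestry, I therefore have little reason to expect it to sort with those exposures, unless it strongly affects survival or attendance, which seems unlikely.

Could the groups still differ by chance? Her femoral neck loses roughly 0.005 g/cm² a year and tracks weight at roughly 0.004 g/cm² per kilogram. To explain a 0.04 gap, the GG women would have to average about eight years older or ten kilograms lighter than the AA women. With perhaps 80 and 250 women in those groups, I would expect chance differences of around one year and two kilograms. Vitamin D level is a weaker predictor still, and the p value already allows for such random imbalances.

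What if the allele itself influences her body size or vitamin D handling? Then her bones would be feeling the genotype through those routes. That would be mediation, and adjusting for it could remove part of a real effect.

I would read the result as reasonable evidence that the G allele is associated with lower femoral neck density in this population, by about 0.02 g/cm² per copy. The unadjusted comparison is valid, and the colleague's explanation is unlikely, although adjusting for age could improve precision. The association does not establish that this synonymous variant is causal, since it travels with neighbouring VDR variants.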